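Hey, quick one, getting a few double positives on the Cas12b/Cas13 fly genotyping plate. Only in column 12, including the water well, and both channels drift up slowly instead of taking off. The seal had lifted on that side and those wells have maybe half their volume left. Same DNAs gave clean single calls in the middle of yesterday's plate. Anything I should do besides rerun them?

A rerun is all those samples need. The lifted seal let the wells evaporate, concentrating the reporters, which fits the slow drift in both channels and the signal in water. Mark column 12 invalid, and keep the other calls if their volumes and controls look normal, checking column 11 in particular.

Wipe the block and surrounding bench with suitable DNA decontaminant and bag the plate without peeling it, since amplicon may have escaped. Next time, press the seal firmly along the edges and check that the heated lid is on and seating evenly.

Include a couple of water wells in the rerun. If they stay flat, you're done. If one takes off sharply at full volume, suspect carryover and switch to fresh reagent aliquots.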